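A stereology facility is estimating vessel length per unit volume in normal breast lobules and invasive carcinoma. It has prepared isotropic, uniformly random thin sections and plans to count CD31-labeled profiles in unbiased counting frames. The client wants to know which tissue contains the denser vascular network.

Length density equals 2Q/A, where Q counts profiles in sampled area A. If staining reveals a fraction p, the estimate becomes p times the truth, however unbiased the sampling.

Carcinoma vessels typically carry CD31 without CD36, but most normal lobular capillaries can show CD36 without detectable CD31 or von Willebrand factor. Thus p can fall selectively in normal tissue.

So co-stain, and let Q include each vessel bearing CD31 or CD36 once, excluding adipocytes. Published findings conflict, so check locally that CD36-only profiles occur and have laminin sheaths and single-file erythrocytes.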